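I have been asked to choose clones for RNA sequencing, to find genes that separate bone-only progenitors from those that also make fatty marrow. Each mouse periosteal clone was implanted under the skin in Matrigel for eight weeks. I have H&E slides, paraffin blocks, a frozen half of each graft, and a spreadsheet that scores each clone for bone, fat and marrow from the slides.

My sequencing groups depend on those scores, and H&E alone cannot support them. Leftover Matrigel can resemble fat even at eight weeks, so I might be sorting clones by gel clearance. First I'll stain for perilipin and run Oil Red O on frozen sections, with identically processed fat as a control. Perilipin-rimmed holes supported by lipid staining count as adipocytes, while doubly negative ones are probably gel. The "marrow" could be inflammation, so I'll check it against femur for mixed blood precursors, megakaryocytes and sinusoids. Then I'll rescore and choose clones.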